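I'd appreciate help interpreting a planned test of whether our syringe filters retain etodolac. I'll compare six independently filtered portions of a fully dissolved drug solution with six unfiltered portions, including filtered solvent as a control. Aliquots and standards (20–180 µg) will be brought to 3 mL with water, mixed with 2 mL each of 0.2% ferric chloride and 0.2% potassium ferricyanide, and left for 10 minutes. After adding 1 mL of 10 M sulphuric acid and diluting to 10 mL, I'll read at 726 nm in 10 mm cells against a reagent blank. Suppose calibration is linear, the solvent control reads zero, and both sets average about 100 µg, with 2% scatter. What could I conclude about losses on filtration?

If your conclusion turned out wrong despite good controls, something would have had to conceal a loss. Background from the excess reagents is one candidate, but iron(III) and ferricyanide absorb mainly in the ultraviolet and blue, with little absorbance at 726 nm. Your blank subtracts that contribution, and a linear calibration extending to 180 µg shows that a drop from 100 µg would be visible. Reducing substances leached from the filter could also replace lost signal, but they would have appeared in your filtered solvent.

What those controls cannot see is saturation of the membrane. A filter might bind a little drug from the first drops, with the loss disappearing into a large collected volume or a discarded first portion. That would matter only if you later filtered much smaller volumes or weaker solutions. It doesn't undermine a test that mirrors your normal procedure.

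You could conclude that there is no detectable loss of dissolved etodolac under the conditions tested. With 2% scatter and six portions per group, the standard error of the difference is about 1.2%, giving a 95% interval of roughly ±2.6%. Recovery is therefore about 100%, and an average loss greater than about 3%, or 3 µg per aliquot, is unlikely, although a 1% loss could go unnoticed. The filters are suitable at that concentration, in that solvent and with that filtered volume, and no correction is needed.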